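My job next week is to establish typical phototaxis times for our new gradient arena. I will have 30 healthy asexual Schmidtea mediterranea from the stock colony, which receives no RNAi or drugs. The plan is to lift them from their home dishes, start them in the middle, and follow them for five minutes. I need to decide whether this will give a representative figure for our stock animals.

The standard approach is one run with rested worms, and its weakness is that it can miss a defect that emerges under stress. That matters when glia have been depleted by RNAi against notch-1, delta-2 or su(H). Such animals do nearly as well as controls at rest, then struggle to reach the dark after 20 minutes of shaking in direct light.

Does that apply to mine? They are healthy, untreated stock, so their glia and Notch signaling are intact. Normal worms still perform normally after that treatment. Adding it would cost another session without changing my description of the colony.

What I do need is a consistent measurement. I will keep the arena covered, hold the lighting and water temperature steady, and transfer every animal in the same way. I will log positions each minute and note arrival times, keeping any worm that does not arrive in the record. Then I can report the median, the spread and the fraction arriving.

I will run all 30 rested, as planned.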